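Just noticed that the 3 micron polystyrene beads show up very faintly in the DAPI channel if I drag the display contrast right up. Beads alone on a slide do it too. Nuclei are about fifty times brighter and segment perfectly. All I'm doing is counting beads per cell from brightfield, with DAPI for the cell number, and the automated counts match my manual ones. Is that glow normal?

Yes, that is normal. Polystyrene beads often fluoresce weakly under UV or violet excitation, and seeing it with beads alone shows that it comes from the beads themselves.

It does not affect your measurement. The nuclei are fifty times brighter, they segment properly, and your automated counts match your manual ones. Dragging up the display contrast only changes how the image looks, so set it back and carry on counting with the same settings.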